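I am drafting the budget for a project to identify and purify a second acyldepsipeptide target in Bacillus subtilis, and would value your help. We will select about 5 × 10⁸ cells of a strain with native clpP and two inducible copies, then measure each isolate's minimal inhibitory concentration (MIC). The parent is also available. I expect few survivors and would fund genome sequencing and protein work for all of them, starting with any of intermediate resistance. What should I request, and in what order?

Budget for hundreds of colonies, and make sequencing clpP the first expense. In an engineered B. subtilis strain with two extra expressed copies, acyldepsipeptide resistance still appears at about one per million cells, roughly as with a single copy. Each clone has only one copy mutated. Multiplying per-copy frequencies would therefore leave you paying for genomes and protein work on mutants of the target you already know.

1. Estimate the workload as cells plated times the single-copy frequency. For you, that is around 500 colonies. The frequency is rough enough to conceal a severalfold drop, so refine it with a pilot.

2. For that pilot, measure the MICs of the parent and the induced strain. Plate independent cultures of both together, using the same drug at the same multiple of each MIC, and take viable counts. If resistant colonies per viable cell are similar, the added genes have failed to screen out clpP mutants, and you should not scale up on the assumption that they do.

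3. Include ClpP protein measurements under four conditions: no additions, inducer, drug, and both. Judge dosage during drug exposure. The added copies look well expressed in untreated cells and even increase susceptibility, but the drug induces the native gene until it far exceeds their combined output. This explains what the cells are making during selection. Rebalancing expression isn't an established fix, so don't count on savings from it.

4. Sort isolates into resistance classes, then sequence each of the three copies and its promoter in isolates from every class. Native-copy mutants are highly resistant. Added-copy mutants have much lower MICs that remain far above the parent's, so the intermediate class you meant to prioritise is no evidence of a new target.

5. Look elsewhere in the genome only after that check, treating unsequenced colonies as clpP mutants.

Request the pilot, protein measurements and targeted sequencing now, and make the purification funds conditional on finding a candidate outside clpP.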